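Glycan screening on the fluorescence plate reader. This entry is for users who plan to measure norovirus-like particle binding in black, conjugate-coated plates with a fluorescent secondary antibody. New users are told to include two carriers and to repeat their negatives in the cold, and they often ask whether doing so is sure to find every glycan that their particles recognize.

No. A second carrier doubles the reagents and recovers an occasional missed ligand, and some glycans stay negative on both. It is still our default, because canine norovirus C33 particles can bind Lewis b on albumin yet read blank on polyacrylamide. Their weak binding at 4°C to H types 2 and 3, which are negative at 37°C, rests on a few experiments. A fluorescent readout cannot reveal particles that never stayed on the plate.

1. Obtain each glycan on both human serum albumin and polyacrylamide wherever available. With other strains and lots, you cannot assume that the two are equivalent or that albumin will win.
2. Coat high-binding plates with 1 μg per well in 100 mM carbonate, pH 9.6, overnight at 37°C, humidified. Include unrelated glycans on each carrier to reveal binding to the carrier itself.
3. Block with 5% milk in PBS/0.05% Tween 20 to limit nonspecific sticking.
4. Add particles at 10 μg/ml, then primary antibody, then fluorescent secondary, all in blocker. Allow 1 hour at 37°C for blocking and each incubation. Wash three times with PBS/Tween between steps and before reading, to remove unbound material.
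5. Where the carriers disagree, look at the unrelated glycans on the positive carrier. If they are blank, count the hit, since the carrier alone cannot explain it.
6. Repeat negatives with incubations at 4°C, because cooling often stabilizes weak binding. Record these hits separately, as the negative may still be right at 37°C.
7. Test phenotyped saliva coated at 1:1,000. Its natural glycans are a mixture, so it supports a pattern without identifying the exact ligand.
8. Enter every hit with its conjugate and temperature. Enter each remaining blank as "no binding detected," followed by the conjugates and temperatures tested.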